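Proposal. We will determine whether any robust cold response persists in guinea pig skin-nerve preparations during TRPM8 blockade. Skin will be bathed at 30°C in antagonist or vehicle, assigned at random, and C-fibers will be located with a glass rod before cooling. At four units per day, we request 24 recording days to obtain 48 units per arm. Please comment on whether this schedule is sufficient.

Review. The schedule is sized for typical units, whereas the aim turns on whether exceptions exist. Infrequent exceptions are readily absent from a few dozen observations, and 48 leave room for an unseen class of about 6%.

In mice lacking TRPM8, rod searches can overlook strong cold responders, mechanosensitive ones included, probably because they are infrequent. Whether drug-treated guinea pig skin has an equivalent is unknown, but if so, the blockade would appear more complete than it is.

Please recalculate the days to include an independent ice search in both arms, provisionally of 100 filaments each. Keep all preparations at 33–35°C so that warm thresholds remain visible, pass the ice just clear of the corium, and characterize each responsive unit with controlled cooling. This should give a resistant class a fair chance to appear. Report its incidence per filament tested, and retain the 48 rod-found units for the proportion responding.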